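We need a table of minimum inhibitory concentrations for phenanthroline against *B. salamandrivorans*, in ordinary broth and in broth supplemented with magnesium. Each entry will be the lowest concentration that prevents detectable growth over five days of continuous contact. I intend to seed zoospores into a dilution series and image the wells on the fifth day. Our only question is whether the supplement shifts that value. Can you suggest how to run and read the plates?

Your fifth-day reading is the right one. The time to extend such an assay is when you want to know whether a metal helps the spores at all. In this species, magnesium or zinc gives no detectable rescue during five days in broth with 20 µM phenanthroline, yet partly restores subsequent growth. Finding that benefit, which varies with dose and organism, takes a range of chelator doses, an identical change to plain medium for all wells, and another comparison, for which four days later works.

Your table is defined by growth during continuous contact, so later regrowth could not alter an entry.

Run the same dilution series in both broths, with magnesium present from seeding in the supplemented set. Include solvent-only and magnesium-only controls, and repeat across independent harvests. Keep the imaging settings and the criterion for growth the same throughout.

Read the lowest inhibitory concentration in each series on day 5 and end the assay there. If the values match, report that magnesium did not detectably shift the five-day minimum inhibitory concentration.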